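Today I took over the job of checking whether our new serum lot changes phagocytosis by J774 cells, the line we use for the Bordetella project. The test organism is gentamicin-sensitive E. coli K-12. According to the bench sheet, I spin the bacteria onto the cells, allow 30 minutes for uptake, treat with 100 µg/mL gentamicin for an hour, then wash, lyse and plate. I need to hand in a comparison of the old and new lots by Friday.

The routine spin and 100 µg/mL can fail by injuring macrophages and leaving live bacteria outside them. I would worry about that with cytotoxic B. bronchiseptica, where recovery is tiny and a half-hour kill may take 1 mg/mL. However, I am using K-12, a susceptible, noncytotoxic enteric strain, and it gets a full hour of drug. The standard conditions suit it. I will follow the sheet, spin included, with the ordinary cell-free control, and compare the lots using 100 × recovered CFU / input CFU.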